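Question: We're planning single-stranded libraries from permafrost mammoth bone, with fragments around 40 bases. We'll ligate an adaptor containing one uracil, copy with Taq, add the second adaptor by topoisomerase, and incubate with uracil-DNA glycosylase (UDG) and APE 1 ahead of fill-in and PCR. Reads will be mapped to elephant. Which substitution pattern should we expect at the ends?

Best answer: Many people would worry about the polymerase stalling at uracil, but you copy with Taq, which tolerates it.

Look instead at the step that exposes everything in the tube to remove one unwanted product. Delicate features can disappear in such steps while sturdy ones suggest all is well. Sucrose gradients do this, giving beautiful ribosome peaks after a loosely attached RNA has come off.

Your dimer digestion also attacks the mammoth's deaminated cytosines, so the DNA will look less damaged than it is. Copying first won't save you, as the copy remains incomplete until fill-in. On the limited evidence available, expect almost no 3′ C-to-T rise, with normal yield, mapping and 5′ damage. The asymmetry is unexplained.

For a rise at both ends, swap the adaptor's uracil for a dSpacer, a stable abasic mimic, and skip both enzymes. Order it short, 5′-phosphorylated and HPLC-purified. Fill in for five minutes at 72°C and keep the PCR polymerase uracil-tolerant. Dimers break through more readily at very low input, so test a blank and a range of dilutions.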